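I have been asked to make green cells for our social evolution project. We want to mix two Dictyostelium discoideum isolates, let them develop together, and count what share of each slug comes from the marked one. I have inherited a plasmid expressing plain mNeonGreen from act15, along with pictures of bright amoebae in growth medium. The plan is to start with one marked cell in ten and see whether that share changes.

My count assumes that a marked cell stays green. But unfused mNeonGreen has a free C-terminus, and in that form it can lose most of its fluorescence by the slug stage. I would score faded cells as the other isolate and conclude that mine had been excluded.

With a fusion, I could try mNeonGreen first and the partner after it. This marker has to stand alone, so I will use Achilles, which suits our 488 nm laser and GFP filter. Switching to coaA should even out expression, but would not save mNeonGreen.

Labs disagree about this fading, so I need to check both isolates. I will express each fluorophore from the same vector and promoter, fix the imaging settings, and measure growing cells plus the fronts and backs of about ten slugs per construct. After subtracting background, I will divide the slug median by the growing-cell median. A ratio far below that of Achilles would count against the inherited marker.

Those slugs must contain only marked cells. In a mixture, a few bright survivors would look perfectly plausible.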